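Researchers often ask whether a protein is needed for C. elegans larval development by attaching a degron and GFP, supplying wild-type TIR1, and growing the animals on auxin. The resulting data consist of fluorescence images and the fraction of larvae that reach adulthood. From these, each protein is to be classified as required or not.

Each count reflects the protein's role together with the compound and dose used to remove it. Switching between IAA and K-NAA can shift the arrest stage or determine whether arrest occurs at all. Neither consistently wins, and GFP disappearance does not predict the winner, so one compound's negative cannot stand for both. Therefore, give every strain four separate treatments: 4 mM IAA, matched ethanol, 4 mM K-NAA, and plain medium. With healthy controls, reproducible arrest on either auxin shows a requirement. A negative needs normal development and confirmed depletion on both.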